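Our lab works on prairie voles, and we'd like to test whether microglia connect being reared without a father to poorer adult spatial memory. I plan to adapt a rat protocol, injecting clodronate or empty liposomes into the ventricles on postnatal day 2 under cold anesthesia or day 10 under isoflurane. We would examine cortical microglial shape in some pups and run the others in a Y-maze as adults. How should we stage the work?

Begin with the vehicle, and build the behavioral cohort so that it doesn't rely on the vehicle being inert. In Sprague-Dawley rats, empty liposomes on day 2 reduce the fraction of amoeboid microglia a day later, with no detectable change after day 10 injection. Female rats also show a maternal separation deficit after the early injection but not the late one. The two effects may be unrelated, and neither can be assumed for voles or father absence.

First, give saline or empty liposomes at each age and fix the brains 24 hours later. In frontal cortex, divide the number of unbranched microglia by the total scored for each pup. Don't substitute average branching, which fails to pick up the rat effect.

Second, compare the saline groups. In rats, a working assay gives a far higher unbranched fraction at the younger age. If yours doesn't, review staining and scoring, remembering that voles may mature on another schedule. Then compare liposomes with saline. A difference shows an active vehicle, but only behavior can tell you whether it affects memory.

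Third, and most important, assign pups reared with and without fathers to no injection, saline, empty liposomes or clodronate. Use enough families to test whether treatment changes the rearing effect. Examine each sex, since male rats lack the deficit. Look at clodronate's effect in normally reared animals too, because day 10 treatment by itself reduces alternation in female rats.

Fourth, see whether the rearing effect in saline animals varies with injection age. If so, try using the same anesthetic at both ages, though there is no assurance that this will help.

Finally, compare the deficits. If empty liposomes clearly magnify the deficit relative to saline, change to a liposome-free method. If the two are similar, liposomes aren't required, but the procedure still might be. Conclude that father absence alone impairs memory only if uninjected voles are impaired as well.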